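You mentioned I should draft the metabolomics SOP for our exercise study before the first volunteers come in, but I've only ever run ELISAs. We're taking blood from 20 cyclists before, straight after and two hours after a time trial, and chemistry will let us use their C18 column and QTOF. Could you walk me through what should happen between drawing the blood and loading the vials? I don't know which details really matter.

Identical handling matters most, because blood cells keep metabolising. Standardise breakfast, caffeine and time of day, and rehearse once.

1. Draw into EDTA tubes from one lot and put them on ice.
2. Within 30 minutes, spin at 2,000 g for 10 minutes at 4 °C. Note haemolysis.
3. Freeze plasma aliquots at −80 °C.
4. Once all are collected, thaw on ice and pool a little of each for quality controls.
5. Add 200 µL cold methanol containing labelled standards to 50 µL plasma, pool or water blank. Vortex and leave an hour at −20 °C.
6. Spin at 15,000 g for 15 minutes, dry 200 µL supernatant, and redissolve in 100 µL 20% methanol.
7. Respin and transfer to vials with inserts. Randomise, injecting the pool ten times initially, then every eight samples.

Measure haemoglobin and haematocrit at each draw too, since exercise concentrates plasma.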